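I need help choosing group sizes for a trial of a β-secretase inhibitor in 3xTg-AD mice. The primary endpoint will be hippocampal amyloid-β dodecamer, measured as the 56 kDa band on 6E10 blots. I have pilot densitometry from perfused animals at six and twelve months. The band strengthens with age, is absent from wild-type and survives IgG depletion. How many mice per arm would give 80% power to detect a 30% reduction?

Your mice express human P301L tau as well as APP, and none of your controls separates the two. Brain with mutant human tau alone can give a 6E10 band near 55 kDa, possibly through cross-reaction. Such a band could also strengthen with age and survive IgG depletion. Up to all of your endpoint might therefore be something other than amyloid-β. The evidence is an unconfirmed observation in a different line, so check before ordering animals.

First, run your lysates beside tau-only hippocampus, such as rTg4510, matched for age and extraction. Add APP-only, wild-type and synthetic amyloid-β lanes. Probe duplicates with secondary alone and for total human tau. A blank control counts only if it contains at least as much tau as your samples.

If the control shows the band, set that endpoint aside pending tau versus mock immunodepletion and testing with Aβ40 or Aβ42 end-specific antibodies. Don't subtract the control, because tau levels differ between lines.

Once you have a validated endpoint, allow roughly 16 × (SD/difference)² mice per arm for two-sided 5% significance, where the difference is 30% of its untreated mean.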